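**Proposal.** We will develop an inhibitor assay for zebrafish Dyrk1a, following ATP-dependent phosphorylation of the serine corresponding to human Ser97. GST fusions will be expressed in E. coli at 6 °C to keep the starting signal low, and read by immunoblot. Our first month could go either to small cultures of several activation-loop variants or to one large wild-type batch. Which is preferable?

**Review.** Low temperature is being asked to suppress just one event in a sequence. It may equally suppress whatever licenses that event, giving a clean background with no response.

Human wild-type DYRK1A made this way gains no p-Ser97, probably because prior activation-loop tyrosine phosphorylation is lacking. For the fish enzyme this is only a suspicion, but your large batch could prove useless.

Start with the variants. The human protein responds when Y319E or Y319D is expressed at about 6 °C, while the same changes at Tyr321 make it aggregate. Locate both tyrosines by alignment and try aspartate and glutamate at each, since the human preference may not carry over. Include wild type and a warmer expression temperature. Scale up only a preparation that is soluble, starts low and gains signal with ATP.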